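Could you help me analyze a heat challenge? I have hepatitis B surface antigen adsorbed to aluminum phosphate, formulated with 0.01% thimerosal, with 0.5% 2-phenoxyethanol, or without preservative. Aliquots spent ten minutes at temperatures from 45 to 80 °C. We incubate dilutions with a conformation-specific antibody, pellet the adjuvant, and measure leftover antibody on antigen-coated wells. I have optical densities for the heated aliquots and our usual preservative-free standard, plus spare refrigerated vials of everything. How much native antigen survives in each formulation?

Use those spare vials to give each formulation its own unheated reference, and rerun the challenge with them alongside.

Pelleting removes the aluminum, but thimerosal follows the supernatant into the wells. There it can lower the maximum signal and change the slope, apparently by affecting the coating antigen or antibody. Since low signal reads as more antigen, your usual standard could make damaged material look intact. Dividing by the unheated result need not cancel the error when the curves differ in shape.

1. Set coating and antibody concentrations by checkerboard titration, and choose 1.5- to 2.2-fold dilutions spanning the curve.
2. Fit the three unheated formulations freely and compare their plateaus and slopes. Test antigen-free placebo dilutions too. The size of the bias is unestablished, so see what happens with your reagents.
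3. Run heated aliquots beside a 4 °C reference with identical antigen, adjuvant, buffer and preservative, diluted identically.
4. Block suspensions 1:1 in casein with 0.05% Tween-20 for an hour. Dilute, add antibody and rotate overnight at 4 °C. Spin at 1,600 × g for three minutes and assay the supernatant.
5. Fit each reference's optical density to OD = bottom + (top − bottom)/(1 + (x/EC50)^slope), where x is nominal antigen concentration and EC50 is the midpoint. Fix its top, bottom and slope for samples of that formulation only.
6. Calculate percent remaining as 100 × reference EC50/sample EC50.
7. Confirm that samples follow their reference's shape. In each formulation, require 80–120% recovery of known dilutions and relative standard deviations within 20%. Do not quantify below the lowest level that passes.

Compare formulations within one run, since the temperature of half loss can move a few degrees between days. Any real heat destabilization by thimerosal will still show. Matching does conceal damage done immediately on adding preservative, so keep the preservative-free arm and examine it together with the placebos.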